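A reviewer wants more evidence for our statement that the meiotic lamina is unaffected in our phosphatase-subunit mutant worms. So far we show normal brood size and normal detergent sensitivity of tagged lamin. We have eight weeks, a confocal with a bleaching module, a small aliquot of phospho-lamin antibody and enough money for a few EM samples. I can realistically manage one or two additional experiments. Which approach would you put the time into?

I'd put the time into the rim-to-interior lamin ratio in unextracted gonads. It normally falls at meiotic entry, and a partial defect can blunt that fall while leaving extraction and brood size normal.

- In single equatorial confocal planes, divide rim by interior mean intensity, both background-subtracted. Divide each gonad's transition zone average by its mitotic average, then compare genotypes. There is no established cutoff, so include identically tagged wild type and, ideally, chk-2 as a defective control.
- Add phospho-lamin staining second, since altered phosphorylation is the most direct prediction for a phosphatase mutant. Titrate the antibody on wild type first, then stain both genotypes on the same slide, with one marked. Quantify phospho-signal relative to tagged lamin by meiotic stage in about ten gonads per genotype in each of three runs. Using 10 to 15 µl under Parafilm stretches the aliquot.

I'd skip FRAP, since germline lamin barely recovers even when loosened. Skip EM too unless the reviewer requested it, because a few samples cannot establish a negative. Report confidence intervals and soften "unaffected" to "not detectably altered."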